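Glance at a neutron-scattering fit for oil and water mixed with a sugar surfactant, and you might announce a remarkably sharp interface. But the model permits only one smooth transition between the liquids. The sugar groups probably contribute another layer, which the fit accommodates by turning down the roughness.

Likewise, magnetic resonance can find a crystal form in fat that X-rays say is absent. Each form is allotted one decay curve, and the spurious form probably mops up another's misfit. In both, an inflexible description seems to corrupt the number we wanted.

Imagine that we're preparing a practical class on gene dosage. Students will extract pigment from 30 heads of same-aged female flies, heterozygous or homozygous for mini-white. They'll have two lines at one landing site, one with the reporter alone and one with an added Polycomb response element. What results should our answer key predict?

An answer key is a model too. Writing "two copies, double the pigment" fixes its structure, like that single transition or single curve, and the students' estimate of silencing takes up the error. They could see the element line double and conclude that pairing does nothing.

Yet plain mini-white can give four to twelve times more pigment in homozygotes at some sites, for reasons we don't understand. So promise neither a doubling nor paler homozygotes. Have students divide the element line's heterozygote/homozygote ratio by the plain reporter's. The key should predict a score clearly above one if the element causes pairing-sensitive silencing at this site.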